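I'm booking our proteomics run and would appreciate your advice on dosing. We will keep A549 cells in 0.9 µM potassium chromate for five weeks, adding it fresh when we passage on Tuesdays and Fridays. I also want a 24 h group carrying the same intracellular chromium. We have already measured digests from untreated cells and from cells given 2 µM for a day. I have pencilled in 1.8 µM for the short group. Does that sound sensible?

That could overshoot about sixfold. Although cells trap chromium, repeatedly split A549 cultures can end up holding only a third of their day-one concentration, despite replenishment and slower growth. Your match may lie nearer 0.3 µM.

First grow the chronic group for a fortnight, measuring weekly to establish its plateau. Subtract untreated background from both burdens, then calculate 2 µM × chronic burden / acute test burden. Because the expected ratio is only tentative, test doses on either side at the chronic harvest density, interpolate, and confirm in sister flasks at harvest.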